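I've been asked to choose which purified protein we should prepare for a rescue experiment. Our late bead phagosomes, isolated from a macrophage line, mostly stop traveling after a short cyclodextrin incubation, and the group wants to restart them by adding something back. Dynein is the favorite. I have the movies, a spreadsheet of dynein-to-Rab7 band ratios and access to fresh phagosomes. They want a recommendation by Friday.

A quick recommendation would get the motor supply wrong. From the movies I'd say dynein was missing, and from the ratios I might say it was in excess. Yet extraction can strip roughly half the Rab7 and flotillin while leaving dynein bound, only less clustered. Relative to control, the ratio is dynein retained divided by Rab7 retained, so 1/0.5 gives an apparent doubling. We could spend weeks purifying something that never left.

First, and above all, I need dynein per phagosome. I'll treat with 0, 10, 20 and 30 mM methyl-β-cyclodextrin for 15 minutes at 22°C, match samples by OD600 against a bead standard curve, and quantify dynein and Rab7 separately in the linear range. Filipin will tell me whether cholesterol came out. Any loading reference must first prove stable under treatment.

Second, I'll immunostain the 2 µm phagosomes and trace confocal intensity around at least 20 per condition, blind. The mean should track my blot. If it holds while the standard deviation along each trace drops, I'll suspect dispersal, though diffraction hides the fine detail.

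Third, I'll score motile fraction and velocity, then use the optical trap to measure time above half-maximal load at matched stall forces. Poor teamwork predicts fewer movers, normal speeds and briefer stalls. Motor-coated beads treated alongside will reveal any direct inhibition.

Fourth, cyclodextrin can't tell me whether dispersal or Rab7 loss is responsible. I'll disperse clusters another way, with purified lipophosphoglycan, verifying that cholesterol, Rab7 and dynein all stay. If transport still fails, replacing Rab7 alone may not help.

Other groups' results are mixed, so I have to establish retention here, and again if we move to longer incubations or intact cells. I'll recommend making dynein only if its amount per phagosome actually falls.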